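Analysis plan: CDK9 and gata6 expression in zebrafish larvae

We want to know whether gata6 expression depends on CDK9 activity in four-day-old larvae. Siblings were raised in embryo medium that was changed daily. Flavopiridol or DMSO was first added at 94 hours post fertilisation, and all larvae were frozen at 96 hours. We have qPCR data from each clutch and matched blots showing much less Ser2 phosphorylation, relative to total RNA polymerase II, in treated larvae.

After days in flavopiridol, even with daily replacement, Ser2 phosphorylation can recover and an initially reduced transcript can exceed control. Transcripts can also rebound within a day under continuing CDK inhibition. Long exposures therefore need RNA and phosphorylation measured both early and at harvest.

Our larvae were exposed for only two hours, with inhibition confirmed, so this harvest already is the early sample. We will calculate ΔΔCt against DMSO siblings using stable reference RNAs, treat clutches as replicates, and read the direction as it stands. Because flavopiridol inhibits other kinases, attribution to CDK9 will remain provisional.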